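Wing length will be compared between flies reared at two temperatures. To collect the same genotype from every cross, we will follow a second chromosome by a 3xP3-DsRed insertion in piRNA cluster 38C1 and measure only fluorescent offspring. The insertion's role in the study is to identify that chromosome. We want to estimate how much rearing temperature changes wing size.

This cassette matters when an insert's small RNAs are under test. Beside Responder repeats in 38C1, it masks their weakening of SD-Mad drive despite overexpression, and must be excised before a null is interpreted. None of our conclusions requires small RNAs from the insertion to function, and both temperature groups carry the same allele. We will therefore retain DsRed, sort by fluorescence, and compare wing lengths within each sex, using vials as replicates.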